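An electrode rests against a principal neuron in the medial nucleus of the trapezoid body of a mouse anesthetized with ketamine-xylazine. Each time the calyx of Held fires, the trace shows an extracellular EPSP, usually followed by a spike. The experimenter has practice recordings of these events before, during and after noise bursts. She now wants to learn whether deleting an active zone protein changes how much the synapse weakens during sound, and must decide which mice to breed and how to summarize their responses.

Start with what sets the baseline. Let R be the available fraction of synaptic resources, with strength proportional to R. Each spike uses a fraction f, and resources return with time constant τ. At firing rate r,

dR/dt = (1 − R)/τ − f × r × R.

At steady state, R = 1/(1 + fτ × r). The calyx also fires in silence, so this applies before the sound as well as during it:

evoked strength / baseline strength ≈ (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate).

The ratio approaches one as spontaneous firing rises, even with f and τ unchanged. Simply averaging it over all cells in a convenient strain can therefore hide a real effect. The design follows from each term.

1. Keep the numerator small. Breed pure C57BL/6J littermates, whose cells idle at roughly 25 Hz. Hybrids of 129S2 and C57BL/6J idle near 60 Hz and barely depress further. Record at 30–60 days and verify hearing with auditory brainstem responses.
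2. Measure spontaneous firing in every cell. Collect two to three times as many cells as you need below 20 Hz.
3. Make the denominator large. Broadband noise at 80 dB SPL for 400 ms sustains about 150 Hz. Within 4 s sweeps, test recovery with another burst 40–1280 ms later.
4. Estimate strength from the steepest rise of the EPSP, since the spike obscures its peak. Divide the average over the final 50 ms by the pre-sound average.
5. Plot the ratio against spontaneous rate and test genotype separately on each side of 20 Hz. Both rates enter the equation, so check that both match between genotypes.

Expect quiet wild-type cells to settle near 60% of baseline, and wild-type recovery to have a time constant around 200 ms. The model is a likely explanation, and the strain evidence is sparse. With another strain, age or anesthetic, first measure firing and depression in a pilot.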